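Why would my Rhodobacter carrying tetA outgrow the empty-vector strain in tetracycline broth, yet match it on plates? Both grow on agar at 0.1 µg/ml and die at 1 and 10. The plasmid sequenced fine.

Most likely your plates skip the concentration that separates the strains. If the control stops at about 0.2 µg/ml and tetA protects up to 0.7, you would get exactly this result. Rhodobacter is quite sensitive to tetracycline, and selection often uses only 0.5 to 1 µg/ml. Broth also reveals differences in growth rate that disappear once both strains have had time to form colonies.

Pour plates at 0, 0.1, 0.2, 0.3, 0.5, 0.75 and 1 µg/ml, adding fresh tetracycline to agar cooled to about 50 °C. Match the cultures by OD and spot 5 µl of tenfold dilutions of both strains on each plate. Incubate at 30 °C and score colony number and size daily for five days. Use the lowest concentration that stops the control while the tetA strain plates nearly as well as it does without drug.

If the gap is still narrow, consider these causes in order:

- TetA may not be induced in time. If your construct includes tetR, grow the cells for a few hours in about 0.05 µg/ml tetracycline, then spot them beside uninduced cells. Better survival means you should keep that step.
- The effective dose may differ between broth and agar. Magnesium and calcium bind tetracycline, and light degrades it, so an illuminated broth may contain much less active drug than you added. Use the same base medium and grow both aerobically in the dark.
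- Expression may be poorly matched to the host, which sequencing would not reveal. Many E. coli promoters are weak in Rhodobacter, so try a native one. If the tetA strain instead grows poorly without drug, suspect too much TetA and use a weaker promoter.

If tetracycline plates still fail, tetA may remain usable for maintenance in broth. A related drug such as oxytetracycline might also separate the strains on agar, but that is uncertain, and it needs its own titration because doses do not transfer between analogues.

If you can borrow pRK415, include it as a positive control, since its tetracycline marker works in Rhodobacter. Should it grow at 1 µg/ml tetracycline while yours fails, move its tetR and tetA cassette into your vector, or switch to kanamycin at about 25 µg/ml.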